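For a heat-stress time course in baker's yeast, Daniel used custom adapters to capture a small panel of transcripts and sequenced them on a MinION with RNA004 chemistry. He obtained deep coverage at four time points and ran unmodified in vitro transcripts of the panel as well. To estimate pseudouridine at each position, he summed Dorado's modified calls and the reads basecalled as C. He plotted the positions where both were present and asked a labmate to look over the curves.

Daniel's curves treat C basecalls as both evidence and quantity, although his chemistry is RNA004. Targeted capture gives him more reads, but those reads still tend to show U at true pseudouridines. Selecting for C can therefore hide modified positions, while summing it can inflate a curve with variants or mismapped molecules.

The plots should be rebuilt from all non-variant uridines. At every time point, a position needs at least 20 reads that agree with the reference and carry a modified or canonical call. He should plot the modified share of those reads after deducting the false-positive rate for the surrounding 9-mer, measured in his unmodified panel under the same Dorado settings. Positions that reach 20% are candidates. Those with abundant C but little Dorado signal need their own follow-up.

A smooth trend does not earn high confidence, which takes separate support such as chemical mapping of similarly stressed yeast. Not every laboratory sees the same behaviour, and intermediate occupancies are poorly validated. He can check by sequencing modified and unmodified oligonucleotides for his main sites, alone and in known mixtures.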